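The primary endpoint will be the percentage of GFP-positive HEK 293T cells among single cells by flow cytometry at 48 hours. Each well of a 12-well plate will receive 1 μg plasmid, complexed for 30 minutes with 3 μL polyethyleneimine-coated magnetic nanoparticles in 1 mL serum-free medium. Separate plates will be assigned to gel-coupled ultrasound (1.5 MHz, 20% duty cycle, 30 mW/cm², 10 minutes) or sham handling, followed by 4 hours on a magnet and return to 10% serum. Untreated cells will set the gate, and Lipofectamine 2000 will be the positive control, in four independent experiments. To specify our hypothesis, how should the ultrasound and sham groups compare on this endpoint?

We hypothesise that ultrasound will give a higher percentage of GFP-positive cells than sham, probably by a modest margin. The settings do not allow a reliable prediction of its size.

Both groups receive the same complexes and magnetic exposure, which concentrates DNA at the cell surface, while polyethyleneimine promotes uptake and endosomal escape. Ultrasound adds gentle mechanical stimulation and fluid movement that may improve particle contact and internalisation. Because the magnet already delivers particles efficiently, the room for improvement may be limited.

A percentage could mislead if ultrasound killed enough cells to leave a selected population of survivors. That would require damaging cavitation or substantial heating. Taking 30 mW/cm² as the time average, the intensity during pulses is 150 mW/cm², corresponding to roughly 0.07 MPa and a mechanical index near 0.05. This is far below what inertial cavitation needs in medium without added microbubbles. Only about 0.1 W reaches each well, and only part is absorbed, so warming over ten minutes should be slight. Appreciable killing by ultrasound is therefore unlikely, and both groups share the exposure to polyethyleneimine and serum-free medium. The endpoint can be read directly as transfection efficiency.

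We will apply the untreated-cell gate to all samples within each experiment, calculate ultrasound minus sham in percentage points, and report the mean of the four paired differences with its 95% confidence interval. Lipofectamine 2000 will confirm that the cells and plasmid support expression. An interval spanning zero will mean that no benefit was demonstrated at these settings, while one wholly above zero will support the conclusion that ultrasound improves magnetic nanoparticle transfection.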